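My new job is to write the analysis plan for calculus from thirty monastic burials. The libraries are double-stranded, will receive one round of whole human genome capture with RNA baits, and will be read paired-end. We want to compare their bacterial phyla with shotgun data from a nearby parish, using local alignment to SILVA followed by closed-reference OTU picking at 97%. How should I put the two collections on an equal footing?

I have two preparation routes feeding an analysis with a lenient filter and then a demanding one. Equal numbers past the first filter only mean equal information if both routes pass the second at the same rate. An enrichment aimed at something else gives me no guarantee of that.

If I matched the collections on SILVA hits, the monks would probably end up with about half as many usable reads. Scarce phyla would be missed more often, and I might describe an impoverished monastic mouth that was really just thinly sampled.

The fact to plan around is that whole human genome capture can halve the proportion of apparent 16S reads that get an OTU in calculus. An undiminished 16S share, human content below 1% and longer human fragments offer no protection. The loss is unexplained, but the remaining reads give much the same phylum picture.

So I'll request roughly double the parish sequencing depth, checking duplication before committing to it. I'll have several monastic libraries sequenced uncaptured too, to measure our own drop. Then I'll choose a single rarefaction depth from the assigned counts, aiming for at least about 1,700 reads, and confirm that the paired phylum profiles agree. Any pooling for genera or diversity will need its own validation.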